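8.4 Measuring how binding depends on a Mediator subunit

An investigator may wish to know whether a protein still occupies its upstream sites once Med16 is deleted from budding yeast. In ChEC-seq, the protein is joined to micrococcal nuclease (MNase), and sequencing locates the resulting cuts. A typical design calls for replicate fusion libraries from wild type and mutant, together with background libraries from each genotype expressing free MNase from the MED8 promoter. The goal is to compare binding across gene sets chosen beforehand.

Dividing fusion signal by free-MNase signal is correct for calling sites in one wild-type strain and condition. Between these genotypes it can mislead, because deleting Med16 raises the MED8-driven control's signal in budding yeast. Mutant binding is understated to whatever extent the fusion fails to share that rise, and that extent is unsettled.

Make two checks first. Compare depth-scaled control signal between genotypes within the windows to be scored, since a library scaled to a fixed total cannot rise everywhere. Then compare fusion levels by western blot, because the deletion changes the abundance of some fusions.

When the control differs by more than its replicates do, calculate fusion/control and also a ratio that takes gene ends as background. The protein must avoid gene ends, and the mutation must not selectively alter their accessibility.

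1. Convert each library to counts per million, and average concordant replicates.
2. For every gene, total the 500 bp upstream of the transcription start site (U) and the 500 bp centered on the transcription end site (T).
3. Compute log2(U/T) separately for the fusion and for free MNase.
4. Confirm that free MNase gives low, similar values in both genotypes and that the wild-type fusion clearly exceeds them.
5. Compare genotypes across the chosen gene sets by Wilcoxon rank-sum test.

Try a minimum count if sparse gene-end reads make replicates erratic, and try omitting end windows that overlap a neighbor's bound upstream region.

This ratio separates retained from reduced Mediator subunits across gene sets, but it can miss losses visible in signal tracks. It is not known to outperform division, to be reliable for single genes, or to be independent of enzyme dose.

Let the checks decide. With stable control and fusion levels, keep fusion/control. With altered fusion abundance, try rapid Med16 depletion and confirm that both then stay stable. With a shift in the control alone, report changes on which the two ratios agree. Where they conflict, or the gene-end ratio is unsuitable, test those sites by chromatin immunoprecipitation.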